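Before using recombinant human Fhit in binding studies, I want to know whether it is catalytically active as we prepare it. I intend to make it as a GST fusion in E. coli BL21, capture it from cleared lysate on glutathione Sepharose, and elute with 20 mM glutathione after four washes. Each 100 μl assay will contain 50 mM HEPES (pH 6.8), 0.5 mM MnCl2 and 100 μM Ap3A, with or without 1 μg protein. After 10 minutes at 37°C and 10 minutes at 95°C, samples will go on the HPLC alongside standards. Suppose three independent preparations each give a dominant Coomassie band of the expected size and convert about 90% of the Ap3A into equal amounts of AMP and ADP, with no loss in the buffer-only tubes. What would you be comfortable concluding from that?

Equal amounts of AMP and ADP are exactly what Fhit should make from Ap3A, and the buffer-only tubes exclude breakdown caused by manganese or heating. Each assay converts about 9 nmol of substrate with roughly 23 pmol of fusion protein, taking a subunit as about 43 kDa. That is around 400 turnovers per subunit, so the reaction is clearly catalytic.

Could something else in the eluate be responsible? GST is a glutathione transferase and does not cleave dinucleoside polyphosphates. E. coli does have hydrolases for such compounds, but they are scarce, generally prefer longer phosphate chains and have no particular affinity for glutathione Sepharose. Even a similarly sized contaminant making up 1% of your protein would need roughly 60 turnovers per second on Ap3A, and any one such enzyme should be far below that level after affinity capture and four washes. The dominant protein needs less than one turnover per second on its own characteristic substrate, which is well within Fhit's ability. Contamination is not a realistic explanation.

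At 90% conversion the reaction may have slowed, so the implied 0.9 μmol per minute per mg is a lower bound on specific activity.

I would be comfortable concluding that your procedure reproducibly yields catalytically active GST-Fhit that hydrolyses Ap3A to AMP and ADP, and I would go ahead with the binding studies.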